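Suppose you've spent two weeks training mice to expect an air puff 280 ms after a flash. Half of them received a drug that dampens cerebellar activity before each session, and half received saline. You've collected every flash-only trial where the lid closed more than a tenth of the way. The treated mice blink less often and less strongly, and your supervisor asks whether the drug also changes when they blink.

Put each trial's amplitude into your timing model from the start. Here it is on the board, and you run it for onset, then for peak:

`latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Why can't you just compare averages? Because eyelids fidget, and a tenth of a closure is a low bar. In saline mice, real blinks swamp the fidgets. In treated mice, fidgets get a much bigger vote, and they land anywhere in your window. You could announce a broken clock when all you have is weak learning.

So draw the picture too, with latency along the bottom and size up the side. Do you see a carpet of little events? Do the treatments share a range of sizes? Without that overlap, the model can't make a trustworthy comparison. If the trend curves, use a spline. And don't subtract each mouse's average amplitude, or you'll leave the group difference unadjusted.

Finally, raise the bar above that carpet, choosing it blind to treatment, and see whether the effect holds. Show the fit without amplitude as well, because adjusting can mask a drug that really alters both strength and timing.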